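A hasty reader, seeing bacteria die out while carrying a mobile DNA element, would acquit the enzyme that moves it, because its gene is switched off. Yet a hyperactive version can doom the culture anyway. A trickle of expression probably moves the element early, destroying its plasmid or disrupting essential genes.

A label misleads in immunology too. The chaperone TAPBPR helps MHC-I proteins load peptides, and its TN6 mutant, unable to bind folded MHC-I, is considered inactive. Overexpressed in cells lacking a related chaperone, it nevertheless restores MHC-I to the surface, probably by assisting newly made molecules.

The mechanisms differ, but both cases mistake an impaired activity for a missing one.

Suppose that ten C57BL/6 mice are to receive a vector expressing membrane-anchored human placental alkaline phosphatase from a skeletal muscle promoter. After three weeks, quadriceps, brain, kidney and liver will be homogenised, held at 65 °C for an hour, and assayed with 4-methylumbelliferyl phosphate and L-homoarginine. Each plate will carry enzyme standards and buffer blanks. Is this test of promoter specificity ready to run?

Here the activity presumed missing is the mouse's own phosphatase. Heat and homoarginine correspond to the bacterial switch and the chaperone mutation, and nothing on the plate tests whether they succeed, since buffer contains no tissue. Any survivor will be scored as reporter and count against the promoter. Unlike the bacteriologist, we cannot choose a weaker enzyme, so we must measure what remains.

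Experience with this assay identifies the organ at risk: mouse kidney can retain high endogenous activity despite both treatments. The plan therefore needs two additions. Process several vehicle-treated mice in parallel, and report treated minus vehicle activity per milligram of protein, with a confidence interval. Also fix part of each organ for staining, including a known positive tissue. A high kidney value is probable background unless both readouts point to the reporter. If treated and vehicle kidneys are similarly high and staining is negative, exclude kidney from the specificity comparison and explain why.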